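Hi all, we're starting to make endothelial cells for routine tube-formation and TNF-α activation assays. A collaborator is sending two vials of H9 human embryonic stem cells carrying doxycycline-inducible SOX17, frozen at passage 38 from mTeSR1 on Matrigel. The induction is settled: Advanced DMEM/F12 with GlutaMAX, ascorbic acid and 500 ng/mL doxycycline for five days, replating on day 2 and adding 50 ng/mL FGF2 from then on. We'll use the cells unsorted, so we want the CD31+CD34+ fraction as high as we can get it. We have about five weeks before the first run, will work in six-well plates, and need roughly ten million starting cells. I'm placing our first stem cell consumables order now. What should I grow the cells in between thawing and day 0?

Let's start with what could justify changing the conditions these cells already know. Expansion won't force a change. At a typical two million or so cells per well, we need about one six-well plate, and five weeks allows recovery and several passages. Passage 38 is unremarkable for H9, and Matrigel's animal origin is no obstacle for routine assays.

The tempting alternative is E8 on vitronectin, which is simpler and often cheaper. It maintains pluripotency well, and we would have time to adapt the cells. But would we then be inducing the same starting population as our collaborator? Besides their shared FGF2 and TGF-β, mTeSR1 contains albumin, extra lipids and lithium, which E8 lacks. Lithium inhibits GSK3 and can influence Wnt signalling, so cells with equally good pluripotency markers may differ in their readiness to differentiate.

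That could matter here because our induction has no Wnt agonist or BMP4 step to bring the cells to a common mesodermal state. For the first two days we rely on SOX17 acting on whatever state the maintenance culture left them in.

Matching our collaborator would reproduce their starting state, but our aim is the highest purity, and we have no sign that their medium was chosen for that. Without sorting, every unconverted cell enters our assays. We should therefore treat maintenance medium as part of the differentiation protocol and select it by the CD31+CD34+ fraction it produces.

We cannot reason our way from lithium or albumin to the better choice. It is simply an observed feature of SOX17 and FGF2 programming that H9 cells adapted to E8 convert more completely, at around nine cells in ten against roughly six in ten otherwise. Nobody has pinned down why, and the evidence is limited enough that we should verify it.

Let's order a litre of E8 as our main medium, with Matrigel, ROCK inhibitor and one bottle of mTeSR1. We'll recover the first vial in mTeSR1, move to E8 at the first split, and give the cells at least three passages there before banking and expanding to ten million. A few wells kept in mTeSR1 will give us a comparison under identical induction, read by CD31/CD34 co-staining on the same harvest day. All of that fits within our five weeks.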